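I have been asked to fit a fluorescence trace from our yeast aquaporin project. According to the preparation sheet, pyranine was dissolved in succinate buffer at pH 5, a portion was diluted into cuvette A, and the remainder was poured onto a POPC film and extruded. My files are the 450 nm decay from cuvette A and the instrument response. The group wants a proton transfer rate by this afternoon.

Which starting value do I need? For dye enclosed in POPC vesicles, with the outside dye removed, I would try about 5 ns⁻¹, since contact with the membrane seems to slow transfer by roughly half. Cuvette A, though, was filled before the solution ever touched lipid. It holds free dye, so the bulk-water expectation applies. I will start at 9 ns⁻¹, let the rate float while fitting the early decay with the instrument response, and send the result as the rate for pyranine in our buffer.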